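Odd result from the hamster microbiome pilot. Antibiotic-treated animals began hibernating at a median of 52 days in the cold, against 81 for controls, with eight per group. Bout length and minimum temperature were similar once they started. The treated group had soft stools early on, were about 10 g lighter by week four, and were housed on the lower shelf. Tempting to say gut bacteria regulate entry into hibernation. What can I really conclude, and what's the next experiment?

You can conclude that the treated group began hibernating earlier, but not yet that bacteria regulate entry. My best bet is that the antibiotics upset their digestion and the energy shortfall brought hibernation forward. Food shortage is a strong trigger in cold-acclimated Syrian hamsters, so eating or absorbing less could plausibly account for the whole month. Shelf position is also completely confounded with treatment, and lower shelves are often colder and darker. Similar bouts suggest that torpor itself is intact, although eight per group could hide modest differences.

First, put loggers in cages on both shelves for a few days and compare light levels. Then plot onset against weight, keeping any non-hibernators as censored observations in the timing analysis. If both groups started at about the same weight, that favours the simple explanation.

Next, I would run three groups of about 12 to 15, singly housed, balanced for sex and starting weight, and randomised across shelves:

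- Give one group vehicle and unlimited food.
- Give the second antibiotics and unlimited food.
- Give the third vehicle and ration it to follow the treated group's weight curve, with approval for restriction in the cold. This beats pair feeding because treated animals may absorb less of what they eat.

Record onset with temperature loggers, defining it beforehand, for example as the first bout below 10 °C. Measure water and food intake, counting the hoard, and confirm depletion by faecal 16S qPCR. Weigh the caeca at the end, since enlargement can conceal tissue loss.

If the weight-matched animals start equally early, energy balance is a sufficient explanation. If treated animals still lead, test whether restoring the microbiota after antibiotic washout restores normal timing, against a sham transfer. That would be good evidence for a bacterial role. If the difference vanishes, suspect the shelf or chance.

Before repeating, review the regimen with your vet and test any stored stools for C. difficile toxin. Hamsters are very prone to fatal antibiotic-associated colitis, and those soft stools may mean yours were ill.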